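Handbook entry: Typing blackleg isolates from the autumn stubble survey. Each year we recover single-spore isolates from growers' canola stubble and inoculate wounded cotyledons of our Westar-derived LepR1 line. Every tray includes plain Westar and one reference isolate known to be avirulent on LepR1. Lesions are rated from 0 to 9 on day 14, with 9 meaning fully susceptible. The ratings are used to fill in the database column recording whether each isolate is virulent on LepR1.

1. Enter high scorers on this line as "undetermined". Its background can weaken LepR1 enough for avirulent isolates to reach 7 or 8, well past the customary cutoff of 6. Do this even when the reference isolate passes, because the weakening varies by isolate.
2. Retest them on verified, homozygous Topas-LepR1 seed. This step matters most, since Topas expresses the resistance strongly.
3. Put every isolate on plain Topas too. Repeat unless it exceeds about 8 by day 14, because poor infection mimics resistance.
4. Set cutoffs using several avirulent references (expect 2–5) and a virulent one (above 8), since one reference can miss a weak line.
5. Rate about 32 lesions on eight seedlings on days 10 and 14. Mixed reactions or late collapse suggest weak expression.
6. Record "virulent" when disease on the validated line approaches that on Topas, and "avirulent" when the line clearly resists while Topas succumbs.

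These ranges rest on few isolates, so check them against your own controls and never use them to adjust old scores.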